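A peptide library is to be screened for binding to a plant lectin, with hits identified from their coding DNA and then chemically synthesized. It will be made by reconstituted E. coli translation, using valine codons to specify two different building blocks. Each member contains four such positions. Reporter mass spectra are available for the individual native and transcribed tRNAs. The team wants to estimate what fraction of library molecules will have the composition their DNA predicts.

At codon c, tRNA i delivers residues at a rate proportional to its charged concentration times its efficiency, k(i,c). Its share is therefore

s(i,c) = k(i,c)[i] / Σj k(j,c)[j].

Assuming independent positions, the correct fraction is the product of the intended readers' shares. Four hypothetical shares of 0.7 would leave only a quarter correct.

Single-tRNA spectra omit the rivals in that denominator. A native rival can have a large k despite mispairing, so replacing only the broad wobble reader leaves its transcript vulnerable. Hyperaccurate S12 ribosomes suppress third-position G:A terms (anticodon first), but C:A terms survive. Hence, make every competitor a transcript, and use those ribosomes as well.

To measure s, give each tRNA a different valine isotopologue. Verify equal charged abundance by mass spectrometry after derivatization and nuclease P1 digestion. Translate each codon's reporter with about 5 µM per tRNA for 30 minutes at 37 °C, omitting valine and its synthetase. Isotopologues ionize alike, so overlap-corrected intensities give s(i,c) = I(i) / Σj I(j).

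Multiply the four relevant shares. Treat this estimate as provisional until checked with the real building blocks, which can change k.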